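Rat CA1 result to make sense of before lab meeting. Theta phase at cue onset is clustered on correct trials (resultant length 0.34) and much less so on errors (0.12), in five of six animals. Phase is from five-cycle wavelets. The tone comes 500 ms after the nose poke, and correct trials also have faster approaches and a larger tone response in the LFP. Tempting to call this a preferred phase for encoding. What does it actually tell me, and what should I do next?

So far it shows that your phase estimate is more consistent on correct trials, and my best bet is leakage from the larger tone response. A five-cycle wavelet at 8 Hz reaches roughly 300 ms either side of onset, so that response can create the clustering.

I'd check these in order:

- Remove the leakage by cutting the raw data at tone onset and estimating phase with a causal filter or a sinusoid fitted to the last 250 ms. If the difference disappears, leakage is the likely explanation. Do this before lab meeting, and plot the unfiltered averages too.
- Test for locking to the poke, which comes only four cycles earlier. Faster approaches could produce stronger, better aligned theta. Look for clustering that starts around the poke, and compare trials matched for speed and pre-tone theta power.
- Equalize trial counts by repeated subsampling within each rat. Having fewer errors would inflate their resultant, so it wouldn't explain your gap, but 0.12 is about chance for 50 trials.

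If the effect survives, predict accuracy from the sine and cosine of pre-tone phase, with speed and power as covariates, and compare preferred phases across rats recorded in the same layer. Then jitter the delay, say from 300 to 800 ms, to separate poke from tone. For now, call it outcome-related phase clustering.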